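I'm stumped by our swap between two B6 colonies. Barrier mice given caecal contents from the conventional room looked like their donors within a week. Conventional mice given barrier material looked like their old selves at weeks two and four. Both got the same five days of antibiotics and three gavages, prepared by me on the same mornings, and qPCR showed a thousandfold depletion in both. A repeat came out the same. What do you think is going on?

My best bet is that the asymmetry is real, and the conventional community is the stronger competitor. Gavage can work in one direction and fail in the other despite equal depletion. The conventional community is probably richer, which may let it fill vacant niches in barrier mice while its survivors regrow and exclude the barrier strains, though richness itself may not be the cause. A thousandfold depletion can still leave around a hundred million bacteria per gram.

Reseeding is the other good candidate, if those recipients stayed in the conventional room or had access to old bedding. Your matched preparations and repeat make a handling error unlikely.

To separate the two, house treated conventional mice either as before or in sterile isolated cages with clean handling, including an antibiotics-only group in each setting. Sequence pellets after antibiotics and on days 2, 7, 14 and 28, tracking variants specific to each colony, since total 16S copies recover whichever community wins. The early samples will show whether barrier strains ever took hold. Reversion despite isolation points to survivors, whereas reversion only in the room points to reseeding.

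For survivors, try two to three weeks of antibiotics or a PEG lavage, followed by repeated gavage and donor bedding. Pilot any new regimen in the failing direction for four weeks. That includes co-housing, which can speed up a transfer but may not rescue this one. For reseeding, maintain the isolation. Change cages frequently during depletion either way, because mice reinoculate themselves by coprophagy. If you need complete replacement, rederive the conventional line by embryo transfer into barrier dams.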